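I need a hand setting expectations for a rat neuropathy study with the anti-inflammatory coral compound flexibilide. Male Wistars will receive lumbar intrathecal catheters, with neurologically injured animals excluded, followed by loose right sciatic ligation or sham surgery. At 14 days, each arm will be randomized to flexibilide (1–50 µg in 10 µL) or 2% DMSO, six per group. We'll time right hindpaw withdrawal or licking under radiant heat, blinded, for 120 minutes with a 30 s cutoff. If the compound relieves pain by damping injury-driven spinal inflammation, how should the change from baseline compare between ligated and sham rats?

Fourteen days after ligation, the rat's lumbar dorsal horn contains activated glia releasing mediators that amplify input from the injured paw, so heat provokes early withdrawal. That state persists for days and will outlast handling, injection and two hours of testing. A sham rat has largely healed and has little such amplification to remove. Its catheter may cause some local inflammation, but both arms share this, and with injured animals excluded it should be small beside the effect of ligation.

After injection, the compound bathes the cord and roots within minutes, reaching motor as well as sensory circuits. A weakened rat could feel the heat yet lift its paw late. To explain an apparent reversal, weakness would have to add several seconds to a movement that normally takes a fraction of one. Such impairment should be visible and should also delay withdrawal in shams given the same dose. Nothing described suggests motor block, and the sham arm would expose it as long as baselines sit comfortably below 30 s. A brief gait check at the top dose would provide confirmation.

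Timing also matters, because suppressing the production of inflammatory proteins is slower than blocking a channel. Existing mediators must decay before the rat feels a difference. Many turn over within minutes to hours, however, so 120 minutes is a reasonable window, although relief may build gradually and remain partial.

Under the proposed mechanism, ligated rats should show the larger change: a dose-related rise from their shortened baseline toward sham latencies, levelling off near normal. Treated shams and both vehicle groups should stay close to baseline. The informative comparison is the drug-minus-vehicle change in ligated versus sham rats. A similar rise in both arms would instead suggest general antinociception or motor impairment.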